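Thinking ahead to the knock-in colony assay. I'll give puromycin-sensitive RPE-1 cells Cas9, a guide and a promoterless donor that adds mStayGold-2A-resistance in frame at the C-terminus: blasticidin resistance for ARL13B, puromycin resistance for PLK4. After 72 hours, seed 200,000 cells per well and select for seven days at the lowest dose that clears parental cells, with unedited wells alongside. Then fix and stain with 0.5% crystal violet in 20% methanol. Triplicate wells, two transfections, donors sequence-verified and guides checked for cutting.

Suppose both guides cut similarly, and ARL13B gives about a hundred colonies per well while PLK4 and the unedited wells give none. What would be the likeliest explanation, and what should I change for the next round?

I first need to compare how much resistance enzyme each locus supplies, since 2A yields at most one molecule per translation. PLK4 is weakly transcribed, at roughly a few to ten messages per cell, and probably only one allele is tagged. The released enzyme escapes PLK4's rapid degradation, but its synthesis remains low. Meanwhile, RPE-1 cells often need several micrograms of puromycin per millilitre, roughly 10 µM, providing a continuous influx that can kill within days.

Could editing simply be rarer? A hundred ARL13B colonies per well means about 600 across six wells, so zero requires a deficit of roughly 200-fold or more. Similar cutting makes that unlikely from repair efficiency alone. Tag toxicity also seems insufficient, since some cells should retain a functional untagged allele.

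My likeliest explanation is that puromycin killed correctly tagged PLK4 cells because they made too little enzyme. ARL13B, with a different promoter and drug, doesn't control for that. I'd give the resistance gene its own promoter in a removable cassette, then genotype clones, since random integrants will also survive. Junction PCR at 72 hours, before selection and with one primer outside the homology arm, would check that insertions were there to begin with.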